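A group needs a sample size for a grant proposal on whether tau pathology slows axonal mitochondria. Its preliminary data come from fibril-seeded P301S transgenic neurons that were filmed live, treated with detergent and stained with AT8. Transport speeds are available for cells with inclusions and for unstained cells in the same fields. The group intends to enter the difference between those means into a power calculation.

Let unaffected neurons have mean speed m, and let pathology lower it by d. Detergent leaves inclusions behind but can wash out widespread, seed-induced AT8 signal, so affected cells can enter the control group.

If a fraction f of controls is equally impaired, their mean is (1 − f)m + f(m − d) = m − fd. Subtracting the inclusion-bearing mean, m − d, leaves (1 − f)d. At similar variance, the required sample grows by 1/(1 − f)², or fourfold if half the controls are impaired.

Estimating d therefore requires a better reference. Measure unseeded P301S cultures and check whether the neighbours match them. Also fix seeded and unseeded pilots in 4% paraformaldehyde, permeabilising only afterwards. If AT8 distinguishes them, set thresholds from unseeded cells and blindly score inclusion-bearing, early-pathology and apparently unaffected neurons, examining the filmed axon too. If AT8 is high in both, score only inclusion status with MC1, pFTAA or extraction.

Evidence for hidden pathology is thin and labs disagree about functional effects, so base the calculation on your own reclassified data.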